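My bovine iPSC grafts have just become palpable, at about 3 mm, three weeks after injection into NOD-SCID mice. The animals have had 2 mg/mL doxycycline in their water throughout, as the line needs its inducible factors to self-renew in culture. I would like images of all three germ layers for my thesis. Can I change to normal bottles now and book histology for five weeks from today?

Leave the doxycycline bottles on. A palpable lump shows that the cells engrafted, but they may need the transgenes as much as they did in the dish. Such tumors can lose half their width within a week of withdrawal. Starting at 3 mm, you could have almost nothing to section and wrongly conclude that the line cannot differentiate.

Wait until each lump is nearly 10 mm across, provided your animal protocol permits it. That may take around seven weeks from injection. Only then remove the drug and begin daily caliper checks. Take the tissue one week later, or immediately if it shrinks to 5 mm or half its starting diameter. Do not wait for a rebound.

A week can be enough to detect all three layers, although their structures may be immature. Alongside routine histology, stain for βIII-tubulin, smooth muscle actin and SOX17, with a donor reporter or bovine-specific marker to confirm origin.

I am borrowing these intervals from sparse porcine evidence. Your own shrinkage curves will show whether they suit cattle cells.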